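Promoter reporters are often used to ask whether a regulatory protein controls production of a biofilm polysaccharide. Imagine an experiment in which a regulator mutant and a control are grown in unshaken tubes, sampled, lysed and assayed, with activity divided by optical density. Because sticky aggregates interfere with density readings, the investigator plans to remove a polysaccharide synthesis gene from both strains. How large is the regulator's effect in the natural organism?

The proposed pair measures the effect in matrix-deficient cells. It is tempting to assume that a deletion present in numerator and denominator drops out of the ratio, but that holds only if it changes both readings by the same factor.

It does not always do so. In static, calcium-supplemented cultures of *Vibrio fischeri* ES114, deleting litR approximately doubles sypA reporter activity when both strains lack sypQ. With the polysaccharide genes intact, the measured rise is very small. Losing both genes might provoke extra transcription, or the sticky mutant's most active cells might escape sampling or lysis; neither idea has been tested. Other promoters, deletions and species each require their own comparison.

The central step is therefore to measure the intact pair as well. Grow the wild type and regulator mutant, each with and without the polysaccharide deletion, together under the conditions that produce the phenotype. Use biological replicates, and include surface films and clumps in the samples, since even deletion strains can form a film. For each background, calculate:

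Fold effect = normalised activity of regulator mutant ÷ normalised activity of its matching control.

If the two fold effects agree closely, the deletion may be kept for that promoter and condition. If they differ, report both. Restoring the matrix also restores the handling difficulty, so the intact reading has no automatic claim to accuracy.

The first thing to try next is a whole-culture assay of all four strains. Collect the liquid, film and wall growth, disrupt the cells mechanically, confirm lysis, and measure activity per total protein. A gap that closes, from either direction, probably came from the routine assay, and the whole-culture value should be used. A gap that remains after recovery, lysis and normalisation have been verified marks a real difference between backgrounds. In that case, use the intact value to describe the natural organism.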